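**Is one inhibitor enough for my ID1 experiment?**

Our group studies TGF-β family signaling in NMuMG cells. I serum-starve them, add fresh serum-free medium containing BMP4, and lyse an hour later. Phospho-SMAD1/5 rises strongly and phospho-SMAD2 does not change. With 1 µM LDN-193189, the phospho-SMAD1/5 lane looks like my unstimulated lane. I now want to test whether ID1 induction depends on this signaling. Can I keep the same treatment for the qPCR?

**Best answer**

Yes, keep it. LDN-193189 falls short when TGF-β is the ligand driving SMAD1/5 phosphorylation. Some signal then persists, possibly because inhibited ACVR1 still brings SMAD1/5 close to active TGFBR1, and a little SB-431542 is needed to remove it. You are adding BMP4, which signals through the BMP type I receptors that LDN-193189 inhibits directly. TGFBR1 is not driving this response, so a second drug has nothing to finish off.

Run the experiment in the ordinary way.

1. Prepare four conditions: vehicle, LDN-193189 alone, BMP4 with vehicle, and BMP4 with LDN-193189. The drug-only wells show whether resting ID1 expression also depends on these receptors.
2. Match the DMSO concentration, cell density and starvation period throughout. Use the pretreatment that worked for your blot, and leave the inhibitor in during stimulation.
3. Lyse parallel wells at one hour and blot for phospho-SMAD1/5 and a loading control. This confirms the block in the same batch of cells that supplies the RNA.
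4. Using normalized band intensities, divide (BMP4 with drug − vehicle) by (BMP4 with vehicle − vehicle). A value near zero means the induced signal is gone. A slightly negative value can mean the drug also lowered basal signaling.
5. Collect RNA one to two hours after stimulation. Measure ID1 against reference genes that are stable under your treatments, and include ID3 if you want a second target.
6. Repeat with independent cultures, and compare the induction with and without the drug.

If the induction disappears along with the phosphorylation, you can conclude that it requires BMP type I receptor activity, with the usual caution about kinase inhibitor specificity. To claim that it requires the SMAD1 and SMAD5 proteins themselves, follow up by deleting both, since a partial knockdown may leave enough protein to sustain the response.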